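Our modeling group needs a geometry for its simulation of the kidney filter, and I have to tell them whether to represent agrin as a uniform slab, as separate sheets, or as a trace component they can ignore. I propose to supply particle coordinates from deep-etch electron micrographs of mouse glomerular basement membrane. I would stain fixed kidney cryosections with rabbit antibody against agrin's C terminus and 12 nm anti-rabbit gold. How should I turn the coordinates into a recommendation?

Change the staining before you collect coordinates. In mouse glomerular basement membrane, that pair of reagents leaves very few particles, even though agrin is easy to see by fluorescence. Your modelers could end up discarding a protein that forms two layers.

Insert a bridging antibody to bring those layers out. Block with 2% IgG-free bovine serum albumin, leaving out goat serum. After the primary and washes, apply unconjugated goat anti-rabbit IgG, initially for two to three hours at your fluorescent secondary's concentration. Wash, then apply 12 nm anti-goat gold at 1:15 for two hours. Process a section without primary alongside.

Plot particle positions across the membrane. Going by antibody dimensions, the bridge adds up to about 10–15 nm of offset, which leaves layers some 135 nm apart distinct.

"Can I count on that working with our material?"

Yes, for showing the layers, because yours is the antibody and tissue in which it works. How much it raises the count has not been established. Give the modelers two sheets at your measured positions, and leave concentration as an adjustable parameter.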